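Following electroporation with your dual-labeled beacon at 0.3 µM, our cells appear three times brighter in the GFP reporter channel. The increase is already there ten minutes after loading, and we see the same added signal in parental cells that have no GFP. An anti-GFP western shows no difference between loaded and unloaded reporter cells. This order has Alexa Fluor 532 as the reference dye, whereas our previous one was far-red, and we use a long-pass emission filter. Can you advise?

The extra signal is almost certainly Alexa Fluor 532 bleeding into your GFP channel. It is appreciably excited at 488 nm, and its emission, peaking near 555 nm, passes through your long-pass filter. As the reference dye is unquenched, it shows up immediately, with or without GFP. Your western agrees that expression hasn't changed.

I would proceed in this order:

1. Switch to a narrow band-pass emission filter, around 510/20, or set a tunable detector to about 495 to 520 nm. A standard 525/50 will still admit some dye signal. Exciting at 460 to 470 nm also helps, if available.
2. Compare loaded and unloaded parental cells at your GFP settings. If they now look alike, the problem is solved.
3. If some signal remains, use loaded parental cells to measure it as a fraction of the reference channel signal, then subtract that contribution from your reporter cells after background correction. Include unloaded reporter cells to check for GFP spilling the other way, and keep settings fixed and unsaturated.
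4. If you can't change the optics, or your GFP is too dim for reliable correction, return to the far-red reference dye, which is the cleanest long-term option.

Your existing images may be recoverable with the same correction if you recorded the reference channel. Avoid subtracting one constant value, because loading varies between cells.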